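A ready-made peptide control is meant to show that drug-treated dendritic cells can still display antigen to T cells. It can pass even when chloroquine has reduced the display molecules, probably because abundant peptide saturates the T cell response. A test that demands little of a system cannot certify that the system is intact. Consider a case from microbiology.

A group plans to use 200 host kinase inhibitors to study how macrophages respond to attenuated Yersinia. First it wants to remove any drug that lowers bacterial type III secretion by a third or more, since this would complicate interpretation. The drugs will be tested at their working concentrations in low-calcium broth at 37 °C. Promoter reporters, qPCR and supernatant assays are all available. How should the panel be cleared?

Clearance means declaring a process unharmed, which is unsafe if the evidence would look normal with that process half disabled. Here yop expression is the counterpart of the peptide response, and secretion that of antigen display, although the mechanisms differ. The few compounds characterised suggest that expression falls only once secretion is inhibited by about 70%. A drug causing a 30–50% loss could pass, and its effects be credited to a host kinase.

Neither qPCR nor flagging smaller reporter changes is likely to prevent this. Measure secretion itself for all 200 drugs, using YopM–β-lactamase released over two hours and detected with nitrocefin. Include vehicle and secretion-null controls, account for cell density, and check apparent reductions for β-lactamase inhibition. Remove drugs whose effect is confirmed on gels, even if expression is normal.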